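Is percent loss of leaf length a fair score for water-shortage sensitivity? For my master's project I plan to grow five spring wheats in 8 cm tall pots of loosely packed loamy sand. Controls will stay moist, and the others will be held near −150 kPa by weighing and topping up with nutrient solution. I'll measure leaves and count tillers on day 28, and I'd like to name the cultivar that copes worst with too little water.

It is a fair score for sensitivity to soil drying, which includes more than water shortage. At your target, even loose loamy sand can become about three times as hard to penetrate, and comparable resistance shortens wheat leaves and cuts tillering when water and nitrate are plentiful. Your worst cultivar might just cope badly with hard soil.

The main thing to add is a resistance measurement. Sow extra pots with identical packing, let the seedlings draw some down to −150 kPa, and keep the others moist. Drive a 2 mm, 30° cone penetrometer 50 mm into each. If both sets read low and alike, hardening is unlikely to confuse your ranking. If the dry set is clearly harder, take it seriously: 0.75 MPa stunts wheat, and less might. The probe can't tell you how much stunting is due to hardness, which is still an open question.

Also give all pots equal nutrient doses, top up with plain water, and make the cultivars dry at the same pace. In your thesis, give resistance and matric potential together and label the score "sensitivity to soil drying".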